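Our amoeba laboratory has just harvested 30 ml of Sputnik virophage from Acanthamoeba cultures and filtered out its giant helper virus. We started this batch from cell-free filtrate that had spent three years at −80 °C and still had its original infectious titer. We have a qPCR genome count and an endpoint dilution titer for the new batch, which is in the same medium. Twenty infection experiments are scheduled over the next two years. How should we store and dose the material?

Divide the filtrate into single-use aliquots and freeze it at −80 °C, exactly as you did before.

To see why this is enough, let T be the fresh infectious titer and s the fraction surviving storage and thawing. The usable titer is s × T. A genome count cannot reveal s, because inactive particles still contain DNA.

For mavirus-like virophages, s is reportedly near zero after freezing, although supporting measurements are lacking. No increase in volume can make up for a complete loss. Those virophages are therefore allowed to integrate, without giant virus, into a host lacking inducible virophages. Cloned carriers are frozen, and particles are recovered by induction with the giant virus CroV, usually followed by one low-dose amplification.

Your starting material, however, kept its infectious titer through three years as frozen free particles. For this virophage in this medium, s is therefore close to one over a period longer than you need. There is no reason to build carrier lines, and the ordinary calculation applies.

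1. Choose the number of amoebae per experiment, N, and the desired infectious units per cell, M. Each experiment needs N × M units.
2. A volume V supplies V × s × T units, so V = N × M / (s × T). With s near one, this becomes V = N × M / T. Use the endpoint titer, expressed as infectious units per ml, for T.
3. Dispense slightly more than V into each of twenty tubes, and make spares from the remainder.
4. Label and freeze them using your established tubes and procedure.
5. Thaw one spare and titrate it with helper virus as a routine batch check. Use that value for final dosing.
6. Thaw one tube per experiment, include a helper-only control, and discard leftovers, since your experience does not establish survival through repeated thawing.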